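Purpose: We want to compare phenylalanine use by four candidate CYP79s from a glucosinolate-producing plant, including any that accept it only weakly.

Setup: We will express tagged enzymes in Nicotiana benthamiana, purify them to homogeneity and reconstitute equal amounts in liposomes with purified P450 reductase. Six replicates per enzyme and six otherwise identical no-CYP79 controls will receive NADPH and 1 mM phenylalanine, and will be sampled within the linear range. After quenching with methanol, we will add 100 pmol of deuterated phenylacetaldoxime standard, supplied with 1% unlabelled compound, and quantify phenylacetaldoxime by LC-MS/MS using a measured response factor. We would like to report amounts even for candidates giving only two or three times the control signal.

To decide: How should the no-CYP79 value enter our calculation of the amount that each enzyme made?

Our internal standard puts about 1 pmol of unlabelled phenylacetaldoxime into every tube. The instrument cannot distinguish it from enzyme product, so the unlabelled peak contains both, along with any oxime formed without a CYP79. That hardly matters for a strong enzyme, but background makes up half of a signal that is twice the control.

This contribution is additive. If the standard is the only source, a candidate at three times the control made about 2 pmol, and one at twice the control made about 1 pmol. Dividing by the control would turn that twofold difference into a 1.5-fold one, and would tie our result to the impurity of the standard.

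Losses after quenching should not upset a subtraction, because product, impurity and deuterated standard are lost in nearly the same proportion. The oxime does occur as E and Z isomers, and the enzymes and standard may supply different proportions, so the integration needs to cover both. Host enzymes making or consuming oxime would be a concern in leaf extracts or microsomes, but purification to homogeneity makes that unlikely. Any chemistry due to the reductase, NADPH, lipids or phenylalanine stock is already represented in our controls. Equal protein need not mean equal amounts of correctly folded, heme-loaded enzyme, but that affects claims about intrinsic turnover, and leaves the amount made in each tube valid.

We should therefore convert every reaction and control to picomoles using its unlabelled-to-deuterated area ratio, summed over both isomers, the response factor and the amount of standard. Then we subtract the mean of the six controls from each reaction. That already removes the 1% impurity, so it gets no separate correction. We can be confident in this calculation.

For each enzyme, we will report the mean difference with a confidence interval that includes the scatter of both reactions and controls. A candidate at two or three times background is reportable if that interval lies clearly above zero, and otherwise we give an upper limit.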